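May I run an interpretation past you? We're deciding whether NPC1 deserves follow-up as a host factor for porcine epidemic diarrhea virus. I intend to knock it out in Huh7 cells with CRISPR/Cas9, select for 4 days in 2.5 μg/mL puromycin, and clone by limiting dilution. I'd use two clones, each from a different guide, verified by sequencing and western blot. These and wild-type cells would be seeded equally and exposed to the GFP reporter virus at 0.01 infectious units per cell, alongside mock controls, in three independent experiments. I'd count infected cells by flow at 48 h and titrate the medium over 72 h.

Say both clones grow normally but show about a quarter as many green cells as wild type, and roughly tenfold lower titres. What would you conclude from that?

The signal begins with virus entering a few cells, which make GFP and release progeny that infect their neighbours. At 0.01 infectious units per cell, the 48 h count reflects several rounds, so a modest defect at any stage could compound into a fourfold difference. That limits conclusions about mechanism, but still counts as host dependence.

Infected cells can then fuse, detach or be excluded by flow gates. To create this result, such losses would have to be much greater in the knockouts. The medium provides a separate route to the answer, and its tenfold lower infectivity argues against cells merely going uncounted.

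The cells themselves are another source of difference, since Huh7 subclones vary in permissiveness and wild type has not been cloned. One clone could mislead, but two normally growing clones from different guides, with matching defects, make chance or off-target editing considerably less likely.

The reasonable conclusion is that NPC1 probably supports efficient PEDV propagation in Huh7 cells and deserves follow-up. The data do not show that it is essential, a receptor, or specific to entry. Restoring NPC1 in both clones, alongside non-targeting control clones, is the next step, followed by confirmation in porcine intestinal cells.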